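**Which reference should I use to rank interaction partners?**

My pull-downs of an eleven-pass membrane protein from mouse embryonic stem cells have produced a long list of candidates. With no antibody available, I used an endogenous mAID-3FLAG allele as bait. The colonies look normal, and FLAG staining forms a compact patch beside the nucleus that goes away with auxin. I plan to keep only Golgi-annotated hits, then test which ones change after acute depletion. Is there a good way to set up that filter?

A Golgi filter applied now could discard the real partners and promote proteins that merely meet your bait while it is held up in transit. Degron cassettes can leave the bulk of a multipass protein short of its destination, even at an end that tolerates small tags. Colonies may look normal because the little that gets through is enough. Settle the location before ranking anything.

1. Make a 3FLAG-only knock-in. This is the step that matters most. Use your original parental cells, guide and homology arms, with the same linker and untranslated region.
2. Locate that protein with a panel of organelle markers. Look across the cell cycle, since it might occupy a site only briefly.
3. Stain untreated degron cells in the same session, including Golgi and endoplasmic reticulum markers. Subtract background and calculate, per cell, FLAG signal within each marker mask divided by total FLAG signal. Ask whether the lines differ more than clones of either line do. Use longer exposures to search for a weak, correctly delivered pool.
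4. Run both lysates on one gel. After accounting for the tags' masses, a changed balance of full-length and shorter bands suggests altered processing.
5. If the locations differ, adopt the 3FLAG result for now. Test it with another tag position or mass spectrometry of fractionated untagged cells, especially if it too is Golgi or endoplasmic reticulum. Repeat the pull-down with this bait and build your filter around the supported location.
6. Use the degron cells for the follow-up if they behave normally untreated, clear the bait efficiently and are rescued by a degron-free copy. Confirm the effects with a separate knockdown. If those tests fail, relocate the degron or switch systems.
7. Include untreated degron cells and auxin-treated parental cells in the proteomics, because tagging can change a cell's composition before any depletion.

The evidence behind this warning is slim and gives no failure rate for mouse cells. Your bait may really be a Golgi resident, and steps 3 and 5 will let you check.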